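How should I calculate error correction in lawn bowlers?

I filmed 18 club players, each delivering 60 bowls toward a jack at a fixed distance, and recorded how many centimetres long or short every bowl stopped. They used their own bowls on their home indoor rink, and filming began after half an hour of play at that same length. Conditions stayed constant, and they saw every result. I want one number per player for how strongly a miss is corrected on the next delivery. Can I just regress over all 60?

Best answer: Yes, use all 60 deliveries. For each player, fit e[t+1] − e[t] = b0 + b1·e[t], where e is the signed error, and report −b1 with its confidence interval.

A whole-series fit goes wrong when people begin the recording still learning how their action translates into an outcome, as with an unfamiliar cursor gain. Their large, same-signed early misses dominate the slope and pull the rate down. You would then keep only the steady state, found by extending a window backward from the last trial and choosing the one whose robust mean error has the narrowest confidence interval.

Your players, however, knew their bowls and rink and had already spent half an hour at that length. The learning was over before you started filming, so trimming would only cost precision. A routine plot should show errors that are flat and near zero throughout.

Treat the rate as an index rather than a literal fraction corrected. Independent noise alone gives a value near one, so compare each player's rate with rates from their shuffled errors.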